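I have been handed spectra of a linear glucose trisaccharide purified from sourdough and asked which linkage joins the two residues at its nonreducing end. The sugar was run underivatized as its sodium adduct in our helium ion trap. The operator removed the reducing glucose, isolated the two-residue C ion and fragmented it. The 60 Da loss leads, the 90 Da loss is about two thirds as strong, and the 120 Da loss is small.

I need to choose a reference first. A 1→6 linkage shifts to about 4:6:1 for the 60, 90 and 120 Da losses when the ion is made by cutting the 3-arm from a 3,6-branch. This sugar is linear, so there was no such arm to cut, and I have no cleavage order to reverse.

I can use the ordinary reference of 5 : 3.5±1 : 1±0.5. My 90-to-60 ratio is near 0.7, the 120 Da loss is suitably small, and nothing dominates fivefold. I will report 1→6, with our routine isomaltose standard as the instrument check.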